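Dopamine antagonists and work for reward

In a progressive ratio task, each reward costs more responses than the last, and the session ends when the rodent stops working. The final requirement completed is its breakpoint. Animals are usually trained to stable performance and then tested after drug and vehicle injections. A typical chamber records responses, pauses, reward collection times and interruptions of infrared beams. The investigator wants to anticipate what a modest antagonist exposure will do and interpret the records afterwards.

Treat trained performance and spontaneous movement as outcomes with different thresholds. General activity can drop by roughly a quarter at an exposure that leaves breakpoint, pauses and collection times intact. One possible reason is that extensive practice makes cued actions less dependent on dopamine. Since reward collection is among those actions, normal collection speed cannot certify normal movement.

First, write a prediction for each kind of behaviour. When exposure is marginal, as with poor brain penetration and a short injection delay, expect beam activity to decline even if the task measures hold.

Second, convert counts to rates by dividing by session duration. Otherwise an animal that quits early will seem inactive simply because it was recorded for less time. Keep the front beam near the response site, the rear beam and the reward magazine separate.

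Third, compare every measure with vehicle sessions belonging to that drug. Vehicle breakpoints can differ between experiments by as much as a drug effect.

Fourth, read reduced activity with preserved breakpoint as a drug effect. Try a longer interval between injection and testing before escalating the dose.

Fifth, when breakpoint does move, look at where activity moved. Change at the front alone suggests altered task engagement. A decline throughout the chamber suggests motor suppression and prevents a purely motivational interpretation.

Finally, test the conclusion with another drug acting at the same receptor. For touchscreen work, avoid taking expected effect sizes from lever tasks, where suppression is often larger.

This guidance has a narrow evidence base in male mice, and the practice explanation remains unconfirmed. Some combinations of dose and delay lower breakpoint while sparing rear activity, and reduced movement can originate outside the brain. With briefly trained animals, harder responses or other drug classes, measure both kinds of behaviour across doses and delays to learn which changes first.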